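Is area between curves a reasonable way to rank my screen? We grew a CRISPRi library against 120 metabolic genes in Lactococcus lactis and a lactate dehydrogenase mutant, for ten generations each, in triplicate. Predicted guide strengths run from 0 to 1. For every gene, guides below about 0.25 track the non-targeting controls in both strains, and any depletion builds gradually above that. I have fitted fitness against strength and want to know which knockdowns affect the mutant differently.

Yes, use area. It can overlook genes when even weak guides deplete them heavily, because both curves then lie on the fitness floor and differ only near zero strength. That calls for an additional comparison of fitted fitness at zero. Your weak guides behave like controls in both strains, however, so the extra score would add little.

For each gene, average the mutant curve minus the parent curve across strengths. Bootstrap a 95% interval that includes replicate variation, correct for multiple testing, and rank the hits. Negative values mean that knockdown costs the mutant more.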